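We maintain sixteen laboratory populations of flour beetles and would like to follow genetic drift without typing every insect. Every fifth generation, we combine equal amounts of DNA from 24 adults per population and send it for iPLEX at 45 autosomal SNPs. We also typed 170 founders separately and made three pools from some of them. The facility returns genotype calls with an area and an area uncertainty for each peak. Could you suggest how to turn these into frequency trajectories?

Build the trajectories from areas with their uncertainties subtracted, and let the founders define the scale. With plain area ratios, a population that has lost an allele may seem to keep it indefinitely, because the vacant peak position often collects a little signal, probably baseline noise.

Begin with x = area_A − uncertainty_A and y = area_B − uncertainty_B for every founder and every pool. That takes proportionally far more from a spurious peak than from a strong one, which is why homozygotes can become much more consistent while heterozygotes stay about where they were.

Leave a gap wherever x + y is less than about 3. Examine the assays the facility could not call to refine this limit, and keep any with sufficient signal. After filtering, change negative values to zero and convert to p = atan2(y, x)/(π/2), with the angle in radians.

Group the called founders by genotype at each SNP, and record the mean and standard deviation of p. Draw intensity, sqrt(x² + y²), against p for subtracted and untouched areas. You are looking for more compact homozygote groups. Experience with subtraction is narrow, and an already tidy panel may change little.

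Call the AA, AB and BB means a, h and b. For a pool between a and h, the frequency is 0.5(p − a)/(h − a). Between h and b, it is 0.5 + 0.5(p − h)/(b − h). Use 0 below a and 1 above b. If h were 0.50 and b were 0.80, a reading of 0.77 would mean a frequency of 0.95. A correction based only on heterozygotes would find nothing to adjust and leave it at 0.77.

Before plotting across generations, compare the three founder pools with frequencies counted from their beetles. Subtraction could wipe out a real allele present in only a copy or two, so confirm important apparent losses by typing individuals.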